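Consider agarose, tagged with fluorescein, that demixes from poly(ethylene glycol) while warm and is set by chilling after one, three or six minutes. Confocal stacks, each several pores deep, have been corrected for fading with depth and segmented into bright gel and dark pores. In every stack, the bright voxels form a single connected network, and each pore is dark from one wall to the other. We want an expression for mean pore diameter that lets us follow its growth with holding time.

The standard calculation finds the distance from each pore voxel to the nearest bright voxel, and its weakness is that anything bright counts as a wall. Whether that matters follows from how the image arises.

As a blend coarsens, growing pores can engulf droplets of labelled matrix. Take a spherical pore of diameter D with a central droplet of diameter d. At radius r, the wall is D/2 − r away and the droplet is r − d/2 away. The largest empty sphere is centred where these distances match, at r = (D + d)/4, so its diameter is (D − d)/2. Even a speck can therefore halve the answer despite perfect segmentation. Such droplets must be counted as pore space, or the pores measured by hand.

That argument requires a detached piece of matrix inside a pore. These agarose stacks have one connected bright network and empty pores at all three times. The nearest bright voxel is therefore always a real wall, the distance is simply D/2 − r, and twice its maximum recovers D. The standard calculation applies unchanged.

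1. Enter the voxel dimensions, including the axial spacing, so that distances are in micrometres.
2. Compute the 3D Euclidean distance transform R(c) on the existing pore mask. This is the radius of the largest empty sphere centred at voxel c.
3. For each pore voxel x, find the largest such sphere that contains it. Its diameter is the local thickness, T(x) = max{2R(c) : |x − c| ≤ R(c)}.
4. Average over the N pore voxels to obtain ΣT(x)/N. Each pore contributes in proportion to its voxel count, so report this as a volume-weighted mean diameter. It differs from 2 max R, the largest inscribed diameter.
5. Plot the mean against holding time, and read its changes as changes in wall spacing.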